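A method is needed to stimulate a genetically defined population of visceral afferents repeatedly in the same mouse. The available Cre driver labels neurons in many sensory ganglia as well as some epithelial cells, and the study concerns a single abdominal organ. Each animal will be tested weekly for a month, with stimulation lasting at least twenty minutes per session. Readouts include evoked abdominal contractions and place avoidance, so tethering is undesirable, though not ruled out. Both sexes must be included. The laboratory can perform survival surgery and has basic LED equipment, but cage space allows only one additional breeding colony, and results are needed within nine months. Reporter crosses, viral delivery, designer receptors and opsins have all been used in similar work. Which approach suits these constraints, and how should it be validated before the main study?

The best fit is a Cre-dependent hM3Dq AAV injected into the organ wall of the existing Cre line. Local delivery supplies the organ specificity that a reporter cross would lack, one agonist injection easily covers twenty minutes without a tether, and only one colony is needed. If the driver is Piezo2-Cre, it is also safer, because in an hM3Dq reporter cross ordinary CNO doses can cause labored breathing and death in females, and neither lower nor intrathecal dosing offers an established safe window.

A reasonable starting point is AAV9 carrying hSyn-DIO-hM3Dq-mCherry at about 10^13 vg/mL, with 4 to 6 µL divided among several sites and four to eight weeks allowed for expression. The neuronal promoter limits epithelial expression, although enteroendocrine cells and intrinsic neurons still need checking. Adding Fast Green makes leakage visible during surgery.

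Validation should take about three months, with breeding running in parallel. First, compare AAV9 with AAVrg in three or four mice each, coinjecting cholera toxin B to estimate the fraction of organ afferents transduced. Examine the relevant spinal ganglia, nodose ganglia, distant ganglia, cord, injected organ and its neighbors. Next, in about six mice per sex, find the lowest effective dose of deschloroclozapine (0.01 to 0.1 mg/kg) or CNO (0.3 to 3 mg/kg), using abdominal contractions and terminal spinal Fos, and watching breathing. Analyze the sexes separately. Activating Piezo2 colonic afferents may sensitize only males, so with that driver a female null with verified expression does not by itself justify more agonist. Repeat the chosen dose weekly for four weeks in a subset to detect desensitization or sensitization. Include vehicle sessions and Cre-positive mice given mCherry-only virus plus agonist, with blinded scoring.

Contractions can be scored on video or by telemetric EMG. Place avoidance should be conditioned, with vehicle in the morning and agonist in the afternoon because activation lasts hours. Learning carries over between weeks, so it is best run once or in a separate cohort. This leaves about four months for the main study and two in reserve.

If second-by-second control or real-time avoidance is essential, use ChR2 with a wireless LED on the organ, accepting extra cost and implant failures. If viral labeling is too sparse, spend the spare colony on a ChR2 reporter cross with local illumination, but include an epithelial-only control, since light will activate those cells too. Make that decision by month three.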